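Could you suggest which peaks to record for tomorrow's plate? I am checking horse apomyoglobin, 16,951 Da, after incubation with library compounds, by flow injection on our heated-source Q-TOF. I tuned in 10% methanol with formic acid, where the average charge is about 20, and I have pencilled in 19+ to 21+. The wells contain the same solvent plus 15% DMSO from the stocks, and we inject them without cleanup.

Plan around 17+ or 18+ instead. Although DMSO evaporates slowly, it need not supercharge. At roughly 5–15% it can lower charge even in acid-unfolded protein, by two or three charges near 15%. Multiplying your average by 0.85–0.9 gives the starting estimate.

Laboratories disagree about this effect, so check before running the plate. Infuse apomyoglobin in the exact well solvent at your final source settings, and record the whole envelope. Keep the three adjacent states with the largest summed intensity, setting each window at m/z = 16,951/z + 1.007.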